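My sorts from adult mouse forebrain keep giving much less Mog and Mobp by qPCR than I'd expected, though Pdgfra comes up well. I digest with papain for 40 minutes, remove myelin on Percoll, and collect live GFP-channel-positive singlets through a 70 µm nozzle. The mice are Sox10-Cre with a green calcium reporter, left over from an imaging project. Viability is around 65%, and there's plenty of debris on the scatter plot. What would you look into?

You're most likely losing mature oligodendrocytes during preparation, while the hardier OPCs survive. I'd look at three things, in this order:

- Mature cells with myelin attached can float into the discarded Percoll layer. If they're there, try a lower density, around 20 to 22% if you use 30%, and accept more debris. Myelin removal beads can also deplete them.
- Your gate may exclude them, because resting calcium indicators are dim and may be dimmer in mature cells. Set it against reporter-negative brain, and add a live-cell DNA dye such as DRAQ5 to separate cells from debris. GalC staining offers an independent label.
- The 65% viability suggests damage. Try 20 to 30 minutes of papain with DNase, gentle wide-bore trituration, and a 100 µm nozzle at about 20 psi.

One prep can separate these. Save the crude suspension, myelin layer and pellet, then sort bright, dim and negative nucleated cells. Run Mog, Mobp and Pdgfra on each, and count Sox10/CC1 double-positive cells in the presort fractions, since myelin debris itself carries RNA. Trust Mog over Mobp, as much Mobp mRNA sits in processes that shear off.

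If you only need expression data and recovery stays poor, sort Sox10- or Olig2-stained nuclei from frozen forebrain, which represents mature cells much better.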